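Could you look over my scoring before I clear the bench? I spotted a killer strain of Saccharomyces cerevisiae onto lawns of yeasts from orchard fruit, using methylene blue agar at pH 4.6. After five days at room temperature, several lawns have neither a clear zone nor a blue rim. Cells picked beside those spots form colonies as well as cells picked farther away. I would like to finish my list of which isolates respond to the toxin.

Keep those plates. Your three readouts measure only death or inhibition, so all can miss a late, white, raised halo rich in elongated cells.

1. Continue incubating. Timing is uncertain, but try reading every two days for two weeks.
2. Under the microscope, count elongated and normal lawn cells beside the spot and far away, even if no ring appears. Compare the ratios.
3. Repeat with a toxin-cured producer alongside, attributing a change to the toxin only if it is absent there.

Until then, write "no killing detected; morphology not assessed."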